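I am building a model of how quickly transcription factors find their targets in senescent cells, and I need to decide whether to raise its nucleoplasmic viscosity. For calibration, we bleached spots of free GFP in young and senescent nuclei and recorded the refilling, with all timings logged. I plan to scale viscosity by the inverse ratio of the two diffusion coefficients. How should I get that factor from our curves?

Establish first whether the fast coefficient changes at all. A slow pool of a few percent can depress a one-component estimate, building a false viscosity increase into every search time. Simulate your actual bleach duration and delay, fit one component to each group, and average the early residuals. Evidence for slow free GFP is mixed across labs, so admit a second pool only where it eliminates a repeatable discrepancy in your curves. Calculate your factor as young fast D divided by senescent fast D, and compare any slow fractions separately.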